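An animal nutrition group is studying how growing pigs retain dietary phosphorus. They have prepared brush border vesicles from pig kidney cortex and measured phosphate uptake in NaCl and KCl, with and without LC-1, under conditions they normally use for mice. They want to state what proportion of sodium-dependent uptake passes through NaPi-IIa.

Equating LC-1 inhibition with NaPi-IIa would count any NaPi-IIb and NaPi-IIc activity under the wrong name, because the compound inhibits the whole SLC34 family. The excess is negligible in mice but roughly 20–40 percentage points in humans, so success in mice settles nothing for pigs.

Transporters sharing a membrane contribute additively. Let V be NaCl minus KCl uptake with vehicle. Selectively blocking NaPi-IIa, for example with BAY-767, lowers that difference to S. Blocking the entire family with LC-1 in parallel aliquots lowers it to P.

The first drop belongs to NaPi-IIa, making its proportion (V − S)/V. The further drop belongs to NaPi-IIb and NaPi-IIc jointly, giving (S − P)/V, which is exactly the hasty estimate's error. The remainder, P/V, is non-SLC34 transport.

These identities require complete block of the intended targets, which cannot be assumed in another species. Test both compounds at working concentration against all three expressed pig transporters. Then establish the linear uptake period in pig vesicles, titrate for plateaus, and confirm that V ≥ S ≥ P within error.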